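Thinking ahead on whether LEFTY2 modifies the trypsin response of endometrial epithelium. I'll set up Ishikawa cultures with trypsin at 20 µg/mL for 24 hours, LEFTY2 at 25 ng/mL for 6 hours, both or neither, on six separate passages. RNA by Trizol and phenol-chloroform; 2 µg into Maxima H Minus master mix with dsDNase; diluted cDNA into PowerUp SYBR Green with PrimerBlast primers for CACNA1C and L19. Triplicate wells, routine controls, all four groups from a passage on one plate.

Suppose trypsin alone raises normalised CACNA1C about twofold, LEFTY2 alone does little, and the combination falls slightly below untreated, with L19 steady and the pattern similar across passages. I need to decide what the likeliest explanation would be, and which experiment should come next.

Contaminating DNA could matter for a scarce transcript such as CACNA1C. However, Trizol extraction followed by dsDNase should leave very little, and no-RT and no-template controls at least five cycles later than the samples would limit it to about 3% of the signal. A constant background would also compress differences, and sporadic carryover would hardly follow treatment across six passages.

The proteins could instead interact in the medium. Trypsin is roughly 0.8 µM and LEFTY2 below 1 nM, so LEFTY2 cannot neutralise a thousandfold excess of protease by binding it. Trypsin could digest LEFTY2 if both are present without serum, but complete destruction would leave the combination resembling trypsin alone. The observed reversal argues that enough activity survives, or acts beforehand, provided medium changes and carrier are matched.

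Timing also constrains the mechanism. If LEFTY2 comes first, it need only prevent induction. If it is added for the last six hours, reversing an established doubling requires a transcript half-life of roughly five hours or less, which is plausible.

The likeliest explanation is that LEFTY2 opposes trypsin-induced CACNA1C expression through a cellular response, with little effect on basal expression. The small dip below untreated should not be interpreted separately. The next experiment should repeat the four groups with LEFTY2 given first and washed out before trypsin, measuring CACNA1C RNA alongside calcium entry with and without nifedipine. This separates the proteins and tests whether the transcript change alters L-type channel function.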